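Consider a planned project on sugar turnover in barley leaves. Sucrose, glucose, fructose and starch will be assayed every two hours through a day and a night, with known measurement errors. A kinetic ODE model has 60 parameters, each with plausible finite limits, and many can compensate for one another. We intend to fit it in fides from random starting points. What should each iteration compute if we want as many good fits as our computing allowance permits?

Each reading yᵢ is a model output mᵢ(θ) plus noise. For independent Gaussian errors σᵢ, the negative log-likelihood is ½Σrᵢ² plus a constant, where rᵢ = (mᵢ − yᵢ)/σᵢ.

Integrating the model and its sensitivities gives the residual Jacobian J. The gradient is then g = Jᵀr, and dropping the residuals' second derivatives gives the Gauss-Newton matrix B = JᵀJ.

To account for the limits, let v contain each parameter's distance to the bound that −g points toward. Define D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). The local model for a scaled step s is ĝᵀs + ½sᵀHs, trusted for ‖s‖ ≤ Δ.

Minimizing this over all 60 dimensions costs little beside the integration. Yet for bounded, poorly identifiable biochemical models in fides with Gauss-Newton, doing so usually produces fewer successful starts per gradient evaluation than searching a plane. The full step may be more vulnerable to errors in B, but that explanation is unproven.

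We therefore construct the plane. Compute the Newton direction −H⁺ĝ, where H⁺ is the pseudoinverse, and orthonormalize it and ĝ into the columns of Q. Substituting s = Qq preserves length, so the task becomes minimizing ĝᵀQq + ½qᵀQᵀHQq subject to ‖q‖ ≤ Δ. Undoing the scaling gives the step DQq. Let it reflect repeatedly at bounds, since a limit of one reflection can cost some 40% of the efficiency. Accept the step if the objective falls sufficiently, and adjust Δ according to how well the quadratic predicted that fall.

Because the solver ranking varies between laboratories, run both versions on the barley model from about 100 shared starts with matching settings. Call a run successful if it finishes within two negative log-likelihood units of the pooled best, and add starts if only a few qualify. Compare total successes and successes per gradient evaluation. Without a clear win for the exact version, fit the leaves with the two-dimensional step.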